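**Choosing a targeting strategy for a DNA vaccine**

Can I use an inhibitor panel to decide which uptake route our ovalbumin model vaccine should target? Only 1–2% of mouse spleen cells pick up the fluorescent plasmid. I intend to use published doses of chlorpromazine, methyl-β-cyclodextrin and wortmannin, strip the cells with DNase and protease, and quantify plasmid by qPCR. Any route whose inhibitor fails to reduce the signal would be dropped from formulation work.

**Best answer:** That rule could discard the route you need. Your qPCR pools all cells, so comparable entry into a few percent more would mask a complete block. In tumor cells with similarly rare uptake, some inhibitors increase the stripped signal roughly 5- to 30-fold. Whether plasmids in spleen cells behave this way is unknown, so check before choosing a formulation.

Titrate several drugs per route in your own cells, since the troublesome ones differ by cell type. Include an impermeant dye during plasmid exposure, and compare treated and vehicle samples by flow cytometry, counting labeled cells too. You want any leakage to be small relative to normal uptake.

Where dye-positive cells contain much plasmid, start by trying less drug, another inhibitor or sorting intact cells. Where they contain little, go ahead, unless labeling or qPCR has increased. For those conditions, strip and image dye-negative cells to separate attachment from internalization.

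Prioritize a route when independent inhibitors reproducibly reduce the stripped signal, and keep any route with an unexplained large increase on your list as untested.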